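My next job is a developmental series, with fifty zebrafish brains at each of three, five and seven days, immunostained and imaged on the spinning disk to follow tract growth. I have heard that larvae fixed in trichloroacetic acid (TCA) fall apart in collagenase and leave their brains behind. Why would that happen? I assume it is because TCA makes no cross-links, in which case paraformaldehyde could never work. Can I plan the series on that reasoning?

I am running ahead of what anyone knows. The larvae can indeed break up and release intact brains, but the reason is unknown. TCA does not cross-link proteins, and that may leave connective tissue more digestible. Collagenase might work after other fixatives too, so I cannot rule out paraformaldehyde.

I do not need the explanation to avoid 150 dissections, however. I will use the recipe as it stands: anesthesia, several hours at room temperature in 2% TCA in PBS plus 1% Triton X-100, washes, and 10–20 minutes of rocking in 1 mg/mL collagenase in PBS. I will wash the enzyme out when breakup begins, or at 20 minutes, and swirl gently.

Good GFP and acetylated tubulin staining is known for four-day brains. For each of my ages I will trial about ten extras, count whole brains, and image them against a few dissected siblings in our standard fixative. I will digest less if they shatter and more if they stay enclosed. If all three ages give adequate recovery, structure and signal, the series goes into TCA. If only dissection keeps my tracts, I will dissect.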